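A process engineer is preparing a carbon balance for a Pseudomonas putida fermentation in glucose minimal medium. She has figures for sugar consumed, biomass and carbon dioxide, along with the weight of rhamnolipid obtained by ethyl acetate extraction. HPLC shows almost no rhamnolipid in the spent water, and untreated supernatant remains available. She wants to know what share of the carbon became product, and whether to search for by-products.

A quick balance would equate extract with production, and could assign carbon to by-products that do not exist. The correction follows from where rhamnolipid can go.

Let S be its mass in the starting sample. Extraction leaves a mass A in the water and moves a mass O into the solvent. An interphase, probably made of proteins and peptides, can also persist between them and hold a mass I. Conservation gives S = A + O + I.

Removal from water is therefore (S − A)/S = (O + I)/S, whereas recovery is O/S. Subtracting gives I/S. A tiny A says nothing about how the remainder divides between O and I. Removal can pass 98% with half the product or more uncollected, and extracting the water again can return at most A. Hence O must be measured directly.

For O to approach S, both A and I must be small. A is already small from strongly acidic conditions to about pH 6, so pH should be chosen to minimize I. In minimal medium that means about 3, with more interphase towards either extreme.

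The procedure follows. Set supernatant aside, adjust a known volume to pH 3.0 with HCl, and correct overshoot with NaOH. Add one-fifth volume of ethyl acetate and shake for 30 minutes at room temperature, near 250 rpm. Centrifuge, inspect the boundary and read both volumes, since water dissolves some solvent. Draw off the clear upper phase, retaining any interphase. Multiply HPLC concentrations by their respective volumes to obtain S, A and O.

For the balance, scale S to the whole culture, multiply by the product's carbon mass fraction and divide by carbon consumed. Seek by-products only if a gap remains.

Trapping is inferred by difference, and the best pH is only roughly known. If the layer persists, run triplicates at pH 2, 3, 4 and 5, selecting the greatest O/S and clearest boundary.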